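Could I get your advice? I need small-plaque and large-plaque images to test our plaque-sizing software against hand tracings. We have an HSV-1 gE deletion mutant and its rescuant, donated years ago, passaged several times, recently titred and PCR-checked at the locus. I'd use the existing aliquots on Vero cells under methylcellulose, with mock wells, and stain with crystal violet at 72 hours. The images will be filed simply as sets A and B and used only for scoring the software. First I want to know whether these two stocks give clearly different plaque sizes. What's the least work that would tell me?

The first consideration is how large a difference you can expect. Losing gE impairs cell-to-cell spread, which is what drives plaque growth under methylcellulose. The defect is milder in Vero cells than in keratinocytes or neurons, but even a one-third reduction in diameter more than halves the area. By 72 hours, rescuant plaques should be roughly a millimetre or more across, so that gap would span some thirty pixels at ten microns per pixel, well beyond tracing error.

The stocks' history could matter, since passage can select syncytial or faster-spreading variants that a locus PCR would miss. However, several passages are unlikely to have erased the difference, and any change large enough to spoil your images will be visible in the wells. You are also attributing nothing to gE. A plaque made smaller by an unrelated mutation tests the software equally well, so sequencing or plaque purification would buy you nothing.

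Crowding could blur the comparison by merging neighbours into apparently large plaques. A well in a six-well plate offers about 950 square millimetres, though, and thirty plaques of 1.5 millimetres diameter cover only about six percent of it. Most will stand alone, and your recent titres should get you close enough to that density for two dilutions to cover the uncertainty.

I would therefore run one six-well plate as you describe, giving each stock two wells, aimed at about twenty and sixty plaques, and leaving two as mocks. Photograph them at the same magnification and measure the diameters of the first twenty or so isolated plaques you meet per stock, by hand. If the medians are plainly apart and the middle halves of the two distributions do not overlap, you have your small and large sets, and those photographs can become the first images in A and B. I think that outcome is likely, though the extremes may overlap, and this single plate is enough to tell you.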